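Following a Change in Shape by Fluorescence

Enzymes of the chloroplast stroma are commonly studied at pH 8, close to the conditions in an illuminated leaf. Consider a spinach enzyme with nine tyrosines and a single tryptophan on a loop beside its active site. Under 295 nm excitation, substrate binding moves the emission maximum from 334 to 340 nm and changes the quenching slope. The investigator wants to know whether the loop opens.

The emitter must be identified before the shift is interpreted. A protein can lower a tyrosine's pKa from about 10.5 to 8, leaving it half ionized in this buffer. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so an increase in its share of the light can resemble loop opening. Buffer subtraction does not remove it, and a linear quenching plot does not exclude it.

The essential control is to replace the tryptophan with phenylalanine and record spectra with and without substrate, matching concentration, pH and instrument settings. Negligible emission permits the conventional analysis.

If the variant emits, titrate its absorbance at 295 nm against pH beside free tyrosine. A rise near pH 8 suggests tyrosinate, provided impurities and unfolding are excluded. Subtracting the variant's spectrum is only approximate, because mutation can change the background. Instead, incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310-320 nm and detect near 380 nm. Verify that unlabelled enzyme gives no band and labelled enzyme retains its kinetics, then repeat the substrate comparison.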